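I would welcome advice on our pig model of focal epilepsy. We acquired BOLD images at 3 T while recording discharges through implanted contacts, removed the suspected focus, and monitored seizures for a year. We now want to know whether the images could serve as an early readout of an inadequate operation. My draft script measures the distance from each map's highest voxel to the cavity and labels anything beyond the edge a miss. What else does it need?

That script could label successful operations as inadequate. Signal loss around contacts can split or weaken the relevant activation, leaving a remote cluster with the highest voxel. You need to know what happened to the weaker clusters too.

Threshold positive responses at z > 3.1 and cluster P < 0.01. Keep maps satisfying 0.0813·z1 + 0.6135·(z1 − z2) > 1, where z1 and z2 are the two highest cluster peaks.

Have the script return "peak removed", "main cluster clipped, peak spared", "only a secondary cluster removed" or "no significant cluster removed". Only the last should predict failure, and the first does not guarantee seizure control. Report the middle two separately as indeterminate. Compare the first and last against outcome with Fisher's exact test, merging groups only as a sensitivity check.

These rules rest on scant human evidence, with mixed results across laboratories, and may not transfer to pigs. Measure the signal loss around your contacts, see whether removed secondary clusters border it, and check each label against seizure outcomes at several thresholds.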